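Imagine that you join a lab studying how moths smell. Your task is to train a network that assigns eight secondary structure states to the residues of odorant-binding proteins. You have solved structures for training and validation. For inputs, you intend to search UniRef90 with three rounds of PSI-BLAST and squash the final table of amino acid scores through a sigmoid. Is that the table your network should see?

Start with the tables from rounds 1 and 2. Place their raw log-odds scores side by side, making 40 numbers per residue. In the eight-state predictor SecNet, that pairing beats round 3 alone by nearly two percentage points, and skipping the sigmoid gains about half a point. If your moth model behaves likewise, your plan throws accuracy away. Now, findings vary from lab to lab, so train both versions with a few seeds and score the same validation proteins. Keep whichever wins beyond the noise, and let cost break a tie.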